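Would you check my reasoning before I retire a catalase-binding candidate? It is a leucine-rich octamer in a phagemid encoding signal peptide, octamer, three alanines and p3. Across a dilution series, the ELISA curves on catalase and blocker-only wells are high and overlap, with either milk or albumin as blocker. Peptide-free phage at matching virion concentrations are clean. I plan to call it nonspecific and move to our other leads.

Go ahead. Background can misrepresent a hydrophobic peptide when it is displayed through an antibody vector's long tagged linker, and that calls for retesting on a minimal spacer. Your octamer already sits three alanines from p3, so there is no such linker to remove. Overlapping curves with two blockers and a clean matched control support the ordinary reading that it is nonspecific in this assay. Record that and test your other leads. Bare wells can help check for plastic binding if you need an explanation.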